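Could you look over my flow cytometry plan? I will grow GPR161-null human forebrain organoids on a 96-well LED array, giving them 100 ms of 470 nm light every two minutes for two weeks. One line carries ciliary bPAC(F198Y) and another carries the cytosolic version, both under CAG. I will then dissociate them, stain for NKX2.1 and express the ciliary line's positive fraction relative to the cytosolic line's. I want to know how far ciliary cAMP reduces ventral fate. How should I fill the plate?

Give each line its own light-shielded wells, and measure its response against those. In these organoids, strongly expressed bPAC lit for two weeks reduces ventral progenitors even from the cytosol. Your ratio would therefore compare two dorsalising treatments and could hide a real ciliary effect.

Add the parental mutant without bPAC under the same light. If the lit cytosolic line has a lower NKX2.1-positive fraction than this parent, it is not inert. Unless you have shown compartment specificity at this dose and duration, enter the cytosolic wells on your plate map as a treatment.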